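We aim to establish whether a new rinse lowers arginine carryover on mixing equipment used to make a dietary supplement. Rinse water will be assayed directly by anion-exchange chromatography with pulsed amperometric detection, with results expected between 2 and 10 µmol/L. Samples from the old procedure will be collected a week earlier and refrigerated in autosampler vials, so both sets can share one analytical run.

Both sets, their standards, and their blanks will be held in polypropylene. A shared run does not equalize storage: unwashed glass generates a growing peak at arginine's early retention time, which could make the older rinses look dirtier by roughly 2 µmol/L. Because that estimate is tentative, we will assay fresh and week-old water in every vial type used. With b as the blank's apparent arginine and C as the true concentration, bias is approximately 100 × b/C percent. Results will be accepted only where C exceeds 20b.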